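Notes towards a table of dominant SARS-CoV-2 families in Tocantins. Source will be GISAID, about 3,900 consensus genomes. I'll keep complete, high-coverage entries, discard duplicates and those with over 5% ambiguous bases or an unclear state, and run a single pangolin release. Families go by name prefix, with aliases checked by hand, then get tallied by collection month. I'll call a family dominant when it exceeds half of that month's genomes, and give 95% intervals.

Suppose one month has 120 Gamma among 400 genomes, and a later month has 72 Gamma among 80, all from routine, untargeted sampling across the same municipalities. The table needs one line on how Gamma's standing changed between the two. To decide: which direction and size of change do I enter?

Your Gamma count falls from 120 to 72, but the total sequenced falls fivefold, so it is worth checking whether sequencing effort could create the apparent change. With untargeted sampling across the same municipalities, sequencing fewer genomes widens the uncertainty without shifting the expected share. Had Gamma stayed at 30%, you would expect about 24 of the later 80 genomes, give or take roughly 8 at the 95% level. You have 72, far beyond that range.

The quality filter could also favour one family if another suffered more amplicon dropout. However, Gamma's odds rise from 3:7 to 9:1, a factor of 21. Relative retention would have to shift by that much between months to explain the rise, which is implausible with routine sampling and the same filters.

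Enter an increase of 60 percentage points, a tripling of share. The line could read: "Gamma rose from 30% of genomes (120/400; 95% Wilson interval 26–35%) to 90% (72/80; 81–95%), an increase of 60 percentage points (roughly 50–66), and became dominant." Both intervals lie well clear of your 50% threshold, on opposite sides.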